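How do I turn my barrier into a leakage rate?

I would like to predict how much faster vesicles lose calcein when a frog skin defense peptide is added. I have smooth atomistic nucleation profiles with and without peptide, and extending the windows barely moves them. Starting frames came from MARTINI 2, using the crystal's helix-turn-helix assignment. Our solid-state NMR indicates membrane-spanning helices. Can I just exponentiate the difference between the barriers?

Profiles like yours are produced in two stages: peptides find their places during microseconds of coarse-grained simulation, and brief atomistic runs then sample around those arrangements. Your assigned turn lacks helical dihedral restraints, so peptides may have lodged in the pore with both ends facing one leaflet. These U shapes can leave the barrier tens of kJ/mol too high, and modestly longer windows will not reveal it.

Settle that before exponentiating, because about 6 kJ/mol changes a rate tenfold at room temperature. Given your NMR data, set the whole sequence to helix, regenerate the pores in three replicas, and backmap again. Leave the atomistic peptides free to bend.

Then estimate the nucleation speedup as exp[(ΔG_bare − ΔG_peptide)/RT], where each ΔG is a barrier height. This assumes similar prefactors, and it describes leakage only if nucleation limits release.

Not every lab finds the same benefit from the helical assignment. Check yours by counting spanning and doubled-over peptides in both preparations, at both resolutions, and comparing each prediction with measured leakage.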